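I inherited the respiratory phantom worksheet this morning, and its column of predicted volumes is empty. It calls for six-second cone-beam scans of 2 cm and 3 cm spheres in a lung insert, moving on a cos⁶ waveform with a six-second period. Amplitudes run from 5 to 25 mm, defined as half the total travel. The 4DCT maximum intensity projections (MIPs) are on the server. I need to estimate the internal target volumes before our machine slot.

Geometry gives me the upper end. Each sphere has volume V = πd³/6 and sweeps V + πd²A/2 at amplitude A, which I can check against the MIPs.

Can I just subtract a little for the inhale tail? No, because at large amplitudes everything except the exhale pause is sampled from too few directions to survive contouring. The volume will hold up and then fall sharply.

For the 2 cm sphere, I'll enter the MIP value through 10 mm. Every row from 15 mm gets the same number, about 1.2V or 5 cc. That is roughly two-fifths of the MIP at best. Rows in between must wait for measurements.

I'm less sure of the 3 cm sphere. The switch may come when total travel exceeds the diameter, but that idea rests on one size and one scanner model. I'll pencil in both the MIP value and 1.2V, about 17 cc, then increase amplitude stepwise to locate it.

All contours get −600 HU and manual cleanup in the same lung window. A 60-second scan, registered on the phantom body, will help show what the small ones omit.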